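Plankton recorders towed by commercial ships are meant to track how ocean life changes over decades. But the places they sample can fail to warm while the wider region does. Shifting routes may be responsible, since temperature differs more across the sea than across the years.

My other reading concerned strips that separate plasma from blood. The plasma looks even, yet protein recovery is highest next to the red cells, and nobody knows why. Moving the cut changes the answer. The shared logic is that an unnoticed spatial gradient turns a shift in sampling into an apparent difference.

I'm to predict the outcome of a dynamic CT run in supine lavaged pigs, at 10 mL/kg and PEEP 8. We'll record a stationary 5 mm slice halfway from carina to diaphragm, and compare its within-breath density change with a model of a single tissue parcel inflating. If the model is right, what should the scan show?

The model follows one parcel, whereas the scan samples whichever parcel is passing. Inspiration shifts my cut, in effect, a few millimetres towards the hila. My instinct says that lung is airier there, but locally it can be denser by about 3 HU/mm. Like colder water entering a warming record, it opposes the real change. I expect a fall roughly 5–15 HU smaller than the model's, which could make me reject a good model.

That expectation needs checking, because findings elsewhere are mixed. I'll request three neighbouring slices captured together during breathing, strip out large vessels and bronchi, and regress inspiratory density on position. Registering expiratory to inspiratory volumes will supply the caudal shift. I'll subtract gradient times shift from the observed change, so −60 HU with 3 HU/mm and 3 mm would become −69 HU. As the correction is unvalidated, I'll show the model against both that estimate and the probably conservative raw fall.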